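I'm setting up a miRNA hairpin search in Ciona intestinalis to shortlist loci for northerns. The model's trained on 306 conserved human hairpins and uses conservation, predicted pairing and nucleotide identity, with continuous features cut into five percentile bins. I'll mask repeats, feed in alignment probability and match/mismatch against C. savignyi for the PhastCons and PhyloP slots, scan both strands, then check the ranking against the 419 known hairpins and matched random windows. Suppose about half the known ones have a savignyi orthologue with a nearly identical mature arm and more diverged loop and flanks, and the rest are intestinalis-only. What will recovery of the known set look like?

I'd expect recovery to split into two groups. The hairpins with a savignyi orthologue should be concentrated towards the top of the ranking, and the intestinalis-only ones should fall well below them. Your model learned from conserved human hairpins, so it rewards a good stem combined with a conserved mature arm and a more variable loop and flanks. About half your known set has exactly that pattern.

The thing that could undo this is replacing multispecies scores with a single pairwise comparison. If the two genomes were so close that nearly everything matched, or so distant that even the miRNAs failed to align, those slots would tell you little. Neither applies here. Despite sharing a genus, these species are deeply diverged, and unconstrained sequence mostly aligns poorly or not at all. A nearly identical stretch of about 22 nucleotides against diverged surroundings is therefore a strong signal. Percentile binning also means the substitutes needn't share the numerical scale of PhastCons and PhyloP, provided they are binned on their own distributions. You lose some fine grading of constraint, but retain the contrast you need, and the pairing features help separate hairpins from other conserved sequence.

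So the two-species scores should be adequate, and the split is what I'd plan around. Expect to recover a good majority of the roughly 210 conserved hairpins, clearly enriched over matched random windows. The other 210 or so will depend on structure and sequence features while being penalised for absent conservation, so only a minority should rank highly. At a stringent cutoff, overall recovery will probably approach half at best, with the exact figure depending on your threshold. Report the two classes separately, and take the top new candidates to northerns as a shortlist of mainly conserved miRNAs.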